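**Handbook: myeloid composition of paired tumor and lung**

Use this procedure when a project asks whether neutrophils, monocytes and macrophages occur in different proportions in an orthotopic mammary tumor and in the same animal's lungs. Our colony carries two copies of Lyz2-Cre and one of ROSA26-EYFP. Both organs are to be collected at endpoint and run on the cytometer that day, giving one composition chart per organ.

1. **Process both organs identically.** This limits differences introduced by handling.

2. **Define populations and their denominator by surface staining of live cells.** Starting from YFP can create a false difference between organs. In one mammary tumor system, nearly all alveolar macrophages are labeled, but only about half of tumor macrophages and monocytes are. Where those mice also have stabilized β-catenin, just one tumor neutrophil in five or so is labeled, fewer than in lung.

3. **Include a Cre-negative animal with a tumor.** Autofluorescence depends on cell type and organ, so each combination needs its own YFP cutoff.

4. **Measure labeling in about three mice of each genotype.** Other groups' percentages vary and cannot stand in for ours. Divide YFP-positive cells by all cells in each marker gate, with alveolar macrophages as the positive control.

5. **Keep the unlabeled cells.** A CD11b+Ly6G+ cell belongs in the neutrophil count whether or not it fluoresces.

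6. **Make the charts comparable.** Plot each population as a share of all antibody-defined myeloid cells in its organ.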